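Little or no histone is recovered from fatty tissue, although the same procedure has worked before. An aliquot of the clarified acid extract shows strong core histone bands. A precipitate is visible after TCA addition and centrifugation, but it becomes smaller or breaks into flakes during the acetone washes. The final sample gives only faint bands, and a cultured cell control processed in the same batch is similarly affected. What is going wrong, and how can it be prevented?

The histones are most likely being lost during the acetone washes. Strong bands in the extract show that extraction worked, and the affected control argues against fat as the cause.

Loose flakes are easily discarded. Add cold acetone gently, spin at 16,000 g for 10 minutes at 4°C after every wash, and pipette off the liquid, leaving a little behind. Wet or wrongly prepared acetone can also dissolve histones, especially when acidified, so use fresh, pure acetone at −20°C. Dry briefly and rinse the tube walls when redissolving.

To distinguish these causes, split an extract between old and fresh acetone and save the washes. Histones that pellet on respinning indicate mechanical loss, while histones in the dried supernatant indicate dissolution. If losses persist, replace precipitation with dialysis (3.5 kDa cutoff) and lyophilisation.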